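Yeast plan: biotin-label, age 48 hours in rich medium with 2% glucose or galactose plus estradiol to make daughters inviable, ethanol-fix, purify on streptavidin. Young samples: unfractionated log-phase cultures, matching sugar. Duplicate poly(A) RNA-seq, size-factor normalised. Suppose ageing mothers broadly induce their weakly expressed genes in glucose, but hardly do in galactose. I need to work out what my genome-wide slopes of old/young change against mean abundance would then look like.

I'll begin with what size-factor normalisation was built for, which is samples in which most genes stay put, or changes roughly balance. Old glucose mothers would break that assumption if much of the weakly expressed genome rises. But what does the failure do? Each library is divided by one number, which subtracts the same constant from every log fold change. That moves the cloud vertically and leaves its tilt against log abundance essentially intact. I lose the absolute zero, but I keep the slope.

The comparison also assumes that old and young RNA are recovered alike, and only the old cells go through bead purification. Ethanol stops transcription before that handling, so the cells can't mount a response to it. Degradation or contaminating daughters could still alter individual genes, but to manufacture your contrast they would have to act according to abundance and differ substantially between sugars. With the same handling and reasonable RNA integrity and purity, that seems unlikely. Unfractionated log cultures are a suitable young reference, since most of their cells have divided only a few times at most, and matching the sugar removes the baseline carbon-source differences.

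Finally, I consider noise at low counts. Using young abundance alone on the horizontal axis would create some negative slope through regression to the mean. Averaging old and young on the log scale and filtering near-zero counts keeps this small across several orders of magnitude of expression.

Plotting log2(old/young) against log mean abundance, I'd expect a clearly negative slope in glucose and a much shallower one, near zero, in galactose. As a rough illustration, fourfold relative induction at the weak end, fading over ten log2 units of abundance, gives about −0.2. In glucose, abundant genes will probably sit below zero after normalisation, which needn't mean that their transcripts per cell have fallen.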